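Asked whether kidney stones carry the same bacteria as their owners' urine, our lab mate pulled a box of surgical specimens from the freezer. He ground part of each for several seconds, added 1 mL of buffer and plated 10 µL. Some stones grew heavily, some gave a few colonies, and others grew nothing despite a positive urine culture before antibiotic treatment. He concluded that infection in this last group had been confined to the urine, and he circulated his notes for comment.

The heavy growth is credible, but the empty plates cannot support his conclusion. Each received just 1% of a suspension, making 100 CFU/mL the smallest measurable count. Treated stones can sit around that level, with survivors probably sheltered inside pieces that a few seconds of grinding leave intact. As a loose guide, such grinding finds only three of every four stones that bead beating would call positive. The evidence for that figure is slim, but a single brief beating does appear to free more cells than it kills.

He should weigh the remaining material and load it into reinforced tubes with metal beads and 1 mL of sterile buffer. After one 15-second cycle at approximately 8,000 rpm, he should plate 10 µL apiece on blood and MacConkey agar, then allow 48–72 hours at 37°C in 5% carbon dioxide. Every colony type needs identification. A species matching the urine, with a clean processing blank, would support true recovery. Regrinding an equal mass alongside would help show whether the method explains any new growth.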